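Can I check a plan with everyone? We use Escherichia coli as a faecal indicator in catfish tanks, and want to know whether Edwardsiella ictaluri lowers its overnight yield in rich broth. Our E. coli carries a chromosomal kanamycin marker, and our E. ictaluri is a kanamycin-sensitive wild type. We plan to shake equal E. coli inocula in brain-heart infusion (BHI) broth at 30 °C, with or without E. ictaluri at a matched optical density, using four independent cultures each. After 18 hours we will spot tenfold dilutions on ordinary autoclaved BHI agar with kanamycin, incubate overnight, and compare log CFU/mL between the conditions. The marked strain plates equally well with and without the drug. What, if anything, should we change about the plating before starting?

After 18 hours of shaking in BHI at 30 °C, I expect the E. coli to reach around a billion cells per millilitre or more. A ten-microlitre spot would then be countable at roughly the hundred-thousandfold or millionfold dilution. Even a hundredfold loss of yield would leave the counts coming from heavily diluted samples.

The pipette also picks up E. ictaluri and spent broth. Any acid, waste product or secreted inhibitor goes down the same dilution series, so very little should reach the spots that are counted. Mixed clumps could lower counts, but I have no particular reason to expect substantial aggregation in shaken broth with normal mixing between dilutions.

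As each spot dries, the two species land together, and I wonder whether killing could continue on the agar and masquerade as an effect in broth. That is conceivable in an undiluted spot, where cells are crowded and kanamycin takes time to act. At countable dilutions they should be well separated, and the sensitive E. ictaluri cannot grow across the gaps.

During incubation, a rare resistant E. ictaluri mutant could survive, but it would almost certainly have been diluted out, and this species generally needs about two days to form good colonies. Transfer of a chromosomal marker is too unlikely to affect the count. The E. coli already plates equally well with and without the drug. Coculture might stress it, but nothing here suggests an injury that would defeat its resistance or prevent recovery on rich, ordinary autoclaved agar.

I would change nothing about the plating and run the four independent cultures per condition as planned. I would simply count spots with well-separated colonies, treating each culture as one replicate when comparing log CFU/mL. I am quite confident that a clear difference would reflect the viable E. coli yield in the broth, although a very small reduction could be lost in the usual scatter of spot counts.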